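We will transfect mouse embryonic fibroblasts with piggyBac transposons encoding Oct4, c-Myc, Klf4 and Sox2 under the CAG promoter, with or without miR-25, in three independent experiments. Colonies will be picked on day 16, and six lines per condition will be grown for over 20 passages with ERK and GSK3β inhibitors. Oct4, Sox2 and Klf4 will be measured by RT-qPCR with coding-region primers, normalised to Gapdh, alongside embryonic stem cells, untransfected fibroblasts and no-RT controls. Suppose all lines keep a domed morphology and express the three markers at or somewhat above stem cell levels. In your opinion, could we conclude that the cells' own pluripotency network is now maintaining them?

Consider a fibroblast that has just taken up these transposons. Within a day or so it makes the four factors from CAG, and transposase fixes copies in its genome. Over the next two weeks it may awaken its own pluripotency genes, but nothing at picking, replating or any later passage removes the external supply. ERK and GSK3β inhibition supports the naive state without switching that supply off.

Leakage without doxycycline would be the concern in an inducible system, but here there is no switch at all. CAG is constitutive and, unlike retroviral promoters, generally stays active in pluripotent cells. Some insertions may be silenced, but independence would require essentially all functional copies to fall quiet, which cannot be assumed. A cell that needs its transgenes is selected to keep expressing them, so at passage 20 it may be just as domed as a self-sustaining neighbour.

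At lysis, that cell releases both endogenous and transgenic messages, and coding-region primers amplify both. The no-RT control excludes DNA contamination, while the fibroblasts and embryonic stem cells set the scale, but none identifies the source of the RNA. A few active CAG copies could plausibly supply the entire stem-cell-level signal.

The conclusion therefore does not follow, with or without miR-25. The lines may well have reactivated their own network, but these results would look the same if transgenes were sustaining them. The next step is RT-qPCR with primers in untranslated regions absent from the constructs, alongside vector-specific primers and markers that were not supplied, such as Nanog and Rex1. The decisive test is to excise the transposons by re-expressing transposase, confirm that no copies remain, and show continued self-renewal and endogenous marker expression over several passages.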